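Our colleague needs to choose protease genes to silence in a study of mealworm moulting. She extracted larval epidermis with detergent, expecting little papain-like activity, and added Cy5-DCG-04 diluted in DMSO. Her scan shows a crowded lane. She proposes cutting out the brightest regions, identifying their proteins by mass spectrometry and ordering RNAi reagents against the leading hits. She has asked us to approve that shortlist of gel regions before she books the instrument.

Choosing by brightness could send the whole silencing project after proteins that are not proteases, while the real enzymes go unnoticed. The probe she diluted is an ethyl ester. Esterases unmask it inside cells, but an extract may do so poorly, and with scarce targets most labelled bands can be nonspecific. An inhibitor lane would flag those bands, yet they would still cover anything faint beneath them.

The shortlist should wait for a gel made with the hydrolysed, free acid probe.

1. On the day, pipette together 8 µl water, 1 µl of 1 mM probe in DMSO and 1 µl of 100 mM NaOH. This gives 100 µM probe in 10 mM NaOH and 10% DMSO. Keep it dark at room temperature for an hour. Do not leave it longer, as alkali can attack the epoxide and dye.
2. Prepare 50 µl portions of epidermal extract in 50 mM sodium acetate at pH 5.5 with 2 mM DTT. Expose half of them to 10 µM E-64 for 30 minutes.
3. Add 0.5 µl of the acid to one inhibited and one uninhibited portion. Treat a second pair with the ester, also at 1 µM.
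4. After an hour at room temperature in the dark, heat everything in reducing SDS sample buffer. Load equal protein on one gel and scan it.
5. Look for E-64-sensitive bands that persist with the acid while insensitive ones fade. This check matters because support for the approach is only qualitative and comes from another organism. If sensitive bands vanish, check the probe by mass spectrometry for the expected 28 Da loss.
6. Shortlist only competed bands, using a time course to improve their contrast if needed.

Each slice will still contain unlabelled proteins. She should therefore look for papain-family sequences among the hits, then confirm that silencing each candidate weakens its band.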